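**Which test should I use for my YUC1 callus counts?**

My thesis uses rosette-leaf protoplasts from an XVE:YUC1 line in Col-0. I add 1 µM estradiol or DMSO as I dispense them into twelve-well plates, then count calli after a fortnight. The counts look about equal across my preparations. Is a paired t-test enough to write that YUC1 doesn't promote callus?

**Best answer:** No. XVE can leak enough YUC1 to promote callus in DMSO, so both groups may be benefiting. Rerun with Col-0 alongside, giving both genotypes no treatment, DMSO, and 0.1, 1, or 5 µM estradiol. Compare calli per protoplast between genotypes under each treatment, especially without estradiol, blocking by preparation and correcting for multiple tests. If the uninduced line wins, check its transcript and a second line. Also try inducing just before divisions start, around day 4. That may beat plating, though evidence is limited, so include both times.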